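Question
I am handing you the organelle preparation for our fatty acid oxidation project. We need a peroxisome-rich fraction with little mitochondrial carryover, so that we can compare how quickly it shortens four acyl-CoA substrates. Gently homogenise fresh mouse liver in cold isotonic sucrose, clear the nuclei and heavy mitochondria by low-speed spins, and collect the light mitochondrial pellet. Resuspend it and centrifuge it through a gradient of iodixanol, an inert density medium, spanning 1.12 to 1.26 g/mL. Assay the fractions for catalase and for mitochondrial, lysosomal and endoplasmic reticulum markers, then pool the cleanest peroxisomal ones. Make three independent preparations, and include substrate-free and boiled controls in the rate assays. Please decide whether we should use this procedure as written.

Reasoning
Whether this works depends first on where the organelles band. From known behaviour in iodixanol, I expect liver peroxisomes near 1.18 to 1.22 g/mL, mitochondria near 1.14 to 1.16, and most lysosomes and endoplasmic reticulum at lighter densities, though labs differ on how cleanly peroxisomes and mitochondria separate. Peroxisomes run dense because their membrane admits small solutes. Your gradient brackets that separation, and the markers will reveal any overlap before pooling.

Could the remaining mitochondria still distort the substrate ranking? They start with roughly ten times as much liver protein as peroxisomes, but the differential spins and gradient should reduce them to a few percent of the pool. Intact mitochondria also need carnitine to import long-chain acyl-CoA, and soluble carnitine is largely washed away. I would not add another purification step.

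Peroxisomes could instead leak enzymes during handling. Fresh tissue and gentle homogenisation limit this, and released catalase stays near the loading zone, so it will not misidentify the dense peak. All four substrates meet the same pool, and three preparations will show whether variable damage changes their order.

That leaves the medium carried into the assays. A fraction at 1.20 g/mL contains about 36 percent iodixanol, or roughly 0.23 M. Although chemically inert, its iodinated aromatic rings are known to absorb strongly near 245 nm, with an extinction coefficient in the tens of thousands. Even a hundredfold dilution leaves about 2 mM, implying an absorbance of many tens. The common catalase assay follows peroxide at 240 nm, where the starting signal is only about 0.5. If we used that method, the instrument would be saturated, most severely in the dense fractions we want, and subtracting a blank could not recover the reading. Absorbance is far weaker at 340 nm, so an NADH-based rate assay should be manageable with your existing controls.

I am confident in the separation, and the only real risk I see is the unspecified catalase readout. We should use the preparation as written, measuring catalase by a visible colour assay for residual peroxide, such as titanium oxysulfate at about 405 nm.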